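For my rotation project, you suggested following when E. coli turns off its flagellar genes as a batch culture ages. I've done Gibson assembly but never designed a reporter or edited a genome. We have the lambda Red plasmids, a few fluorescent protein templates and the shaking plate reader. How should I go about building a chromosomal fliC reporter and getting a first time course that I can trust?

I'd put a copy of the fliC promoter driving untagged sfGFP at the lambda attB site, leaving native fliC intact. Stable GFP is easier to detect at single copy, and shutoff shows up as the point where it stops accumulating.

1. Check that your parent swims in 0.3% tryptone agar, since lab stocks vary greatly. A motile MG1655 is a good choice.
2. Gibson assemble about 300 bp upstream of the fliC start codon, sfGFP, a terminator and an FRT-flanked kanamycin marker. Use an R6K backbone in a pir host to avoid template carryover later.
3. Amplify with primers carrying 50 bases of homology to each side of attB, then DpnI treat and purify.
4. Grow cells carrying pKD46 at 30 °C with ampicillin and 0.2% arabinose to OD 0.5. Wash three times in ice-cold 10% glycerol and electroporate 100 to 300 ng.
5. Recover for two hours and select on 25 µg/mL kanamycin at 37 °C. Restreak at 42 °C, confirm ampicillin sensitivity, sequence across both junctions and recheck swimming.
6. Dilute overnight cultures of three clones 1:1000 into M9 with 0.4% glycerol and 0.2% casamino acids. LB fluoresces, and glucose represses flagellar genes. Include medium blanks and the parent, ideally with an flhDC deletion carrying the reporter as an off control.
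7. Shake 150 µL per well in a lidded, black, clear-bottom plate at 30 °C, with water in the outer wells. Read OD600 and fluorescence (485/515 nm) every ten minutes for 24 hours at a fixed gain that doesn't saturate.
8. Subtract backgrounds, smooth, and plot the fluorescence slope divided by OD. Repeat on three days, aligning curves by growth phase.

Expect activity to peak around late exponential growth and then fall. Low oxygen also slows GFP maturation, so confirm the timing with a constitutive sfGFP control or fliC RT-qPCR. If the signal is too dim, use a low-copy plasmid.

A degradation tag makes the signal itself fall and is better for watching individual cells switch off, but costs brightness. For that, start with the mild ASV tag on mNeonGreen, which is readily degraded. The faster AAV and LVA tags can erase a single-copy signal even when they work on plasmids. This varies between constructs, so check brightness and decay after blocking translation, using untagged mNeonGreen at the same site as the control.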